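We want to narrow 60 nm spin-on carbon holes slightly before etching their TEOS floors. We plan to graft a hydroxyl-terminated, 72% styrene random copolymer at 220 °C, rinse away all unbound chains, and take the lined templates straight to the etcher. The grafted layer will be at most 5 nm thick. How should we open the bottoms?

You have one coating on two materials, which can leave them with different wetting preferences. That matters when a block copolymer is then annealed inside, because one block can cover the floor and hold its partner above it. With PS-b-PMMA, PS-wetting carbon around PMMA-wetting oxide produces a PS plug tens of nanometers thick.

Your holes never receive a block copolymer, though. A random copolymer has no long blocks to sort into layers, and the rinse leaves only the grafted film. Whichever polymer the oxide would prefer, there is nothing to build a plug from.

Use an ordinary short, directional oxygen descum, timed for 5 nm at the in-hole rate with your normal overetch. That clears the floor while largely sparing the wall lining. Then continue with your fluorocarbon oxide etch.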